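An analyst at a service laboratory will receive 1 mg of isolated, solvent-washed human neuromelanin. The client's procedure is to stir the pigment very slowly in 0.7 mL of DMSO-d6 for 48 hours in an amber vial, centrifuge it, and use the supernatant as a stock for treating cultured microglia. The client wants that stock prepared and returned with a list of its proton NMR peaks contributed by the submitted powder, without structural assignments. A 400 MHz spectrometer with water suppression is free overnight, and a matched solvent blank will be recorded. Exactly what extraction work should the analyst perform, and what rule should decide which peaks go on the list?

A peak in this supernatant could come from the powder, the solvent or anything the liquid touches. Neuromelanin dissolves poorly, so sharp signals may belong to associated lipids or residual washing solvents rather than the pigment polymer. That would matter for structural assignments, but all of these substances are contributed by the submitted powder and will reach the microglia. Further washing, sonication or repeated extraction would change the requested stock.

Handling is a stronger rival. Over 48 hours, DMSO can take up material from a cap liner or stir bar, and the centrifuge tube may add more. With only 1 mg of powder, such traces could be as intense as the extracted signals. The matched blank accounts for them, since matching means the same solvent lot, vessels and contact time. A powder signal that overlaps a background peak can still appear as excess intensity under identical acquisition conditions.

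Water is less informative because DMSO absorbs variable amounts from air, so a difference between tubes cannot be attributed to the powder. Suppression also distorts nearby signals and can weaken exchangeable ones. Elsewhere, a sparse spectrum could reflect low solubility or broad polymer lines. Overnight averaging gives reasonable sensitivity, and a short list would still be a valid description of what is detectable in this stock.

Perform the client's extraction once, exactly as written, with the blank carried alongside. Record both spectra identically and return the supernatant. List every peak with signal-to-noise of at least three that is absent from the blank or clearly exceeds it, excluding DMSO, its satellites and the suppressed water region. This should reliably identify the powder's detectable contributions without further extraction.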